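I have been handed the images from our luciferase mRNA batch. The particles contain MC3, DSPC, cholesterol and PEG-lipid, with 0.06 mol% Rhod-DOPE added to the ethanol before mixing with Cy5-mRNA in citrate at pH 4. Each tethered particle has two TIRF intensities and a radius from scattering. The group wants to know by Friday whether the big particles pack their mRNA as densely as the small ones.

What does my denominator measure? If rhodamine sat in the shell with DSPC, uniform packing would make Cy5/rhodamine double when the radius doubles. But Rhod-DOPE is anionic, and it met cationic MC3 at pH 4, so it was probably pulled inside with the mRNA. I should expect it to follow volume. A flat ratio would then mean uniform packing, which the shell picture would have me misreport as dilute large particles.

I will set aside the empty particles and correct both channels for the evanescent field, dividing by the particle average of exp(−z/d), with z the height and d the decay length. Then I will fit log intensity against log scattering radius. A dye slope near 3 means volume, and one near 2 means area. With cargo slope a and dye slope b, the ratio changes by (r₂/r₁)^(a−b).

Radius errors could bias those fits, so I will also plot log rhodamine against log Cy5, expecting a slope of 1 rather than 2/3. Core capture is only an inference, and I will say so. For a true area readout, I will request a batch with labelled PEG-lipid.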